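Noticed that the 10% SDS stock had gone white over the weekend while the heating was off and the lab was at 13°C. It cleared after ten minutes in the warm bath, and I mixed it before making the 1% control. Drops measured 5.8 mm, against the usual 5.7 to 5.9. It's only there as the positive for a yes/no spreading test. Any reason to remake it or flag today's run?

No, there's no reason to remake it or flag the run. SDS comes out of solution at around 15°C and below, so a white 10% stock after a weekend at 13°C is expected, and gentle warming redissolves it unharmed. You cleared and mixed it before diluting, and 5.8 mm is right in your usual range.

If it clouds again, just warm and mix it the same way.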